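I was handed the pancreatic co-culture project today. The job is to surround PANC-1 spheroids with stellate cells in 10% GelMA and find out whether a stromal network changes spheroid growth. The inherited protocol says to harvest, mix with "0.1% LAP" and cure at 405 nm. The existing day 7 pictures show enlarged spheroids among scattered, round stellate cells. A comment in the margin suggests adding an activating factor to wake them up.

I can't wake cells that are dead, and nobody has checked. LAP under violet light can kill stellate cells while spheroids carry on growing, so live/dead staining comes first.

The main change will be to protect them before casting. Radicals are the presumed culprit, but they also build the gel, so a scavenger in the mix could spoil it. I'll instead give the stellate flask 5 mM neutralized N-acetylcysteine in medium for two hours at 37 °C, wash three times with PBS, then harvest and embed immediately. The spheroids can skip this.

I also need to ask what "0.1%" means. Relative to polymer mass it is 0.1 mg/mL, but as w/v it is ten times that. I'll begin with the lower amount and 5.5 mW/cm² for 120 seconds, then check stiffness.

I expect to lose some cells anyway, so I'll cast unprotected gels alongside to judge the gain. Success means living, interconnected stars at one week. Little is known beyond that point, and I'd have to recheck viability in longer runs.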